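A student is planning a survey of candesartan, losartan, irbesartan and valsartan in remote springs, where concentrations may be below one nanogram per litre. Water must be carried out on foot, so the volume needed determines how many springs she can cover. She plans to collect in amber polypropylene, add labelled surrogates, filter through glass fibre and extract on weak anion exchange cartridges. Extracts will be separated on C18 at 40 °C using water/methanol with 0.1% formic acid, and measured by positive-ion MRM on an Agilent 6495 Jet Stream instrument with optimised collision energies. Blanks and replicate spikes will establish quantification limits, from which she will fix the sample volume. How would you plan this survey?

The volume to be carried depends on how much signal each picogram produces above background. Contamination, carryover or unlabelled drug in the surrogates could make clean water appear positive, but blanks taken through the procedure should reveal them. Related sartans share fragments, and candesartan losing water can match losartan's nominal precursor mass, but C18 retention and the labelled surrogates should distinguish them.

Extraction is also reasonably matched to the compounds. All four carry an acidic tetrazole, which suits weak anion exchange. Surrogates added before filtration correct for subsequent losses, amber containers limit photolysis, and the spikes will expose poor recovery. Spring water should generally cause modest ion suppression.

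The remaining concern is ion production. Positive-ion MRM is legitimate for these compounds, but it counts only the selected protonated molecules. Irbesartan and losartan protonate readily, whereas weakly basic valsartan may lose appreciable signal to sodium adducts in methanol and formic acid. Optimising collision energy cannot recover ions that never formed, and surrogates correct the concentration without restoring sensitivity. The validation could therefore yield accurate but unnecessarily high quantification limits. Dilute ammonium fluoride can reduce sodium adduction and improve electrospray response, including in positive mode, although the benefit depends on the compound and source. As a rough illustration, a threefold gain for the limiting analyte would allow about three times as many samples per load, provided blanks do not set the limit.

The survey should proceed with one precaution before the volume is fixed: compare formic acid with roughly 0.2 to 1 mM ammonium fluoride on the same spiked spring-water extracts, and use whichever gives the lower quantification limit for the least sensitive compound. Confidence in the basic method is high. The gain is uncertain, but the risk of carrying needless water and covering fewer springs justifies a short bench comparison.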